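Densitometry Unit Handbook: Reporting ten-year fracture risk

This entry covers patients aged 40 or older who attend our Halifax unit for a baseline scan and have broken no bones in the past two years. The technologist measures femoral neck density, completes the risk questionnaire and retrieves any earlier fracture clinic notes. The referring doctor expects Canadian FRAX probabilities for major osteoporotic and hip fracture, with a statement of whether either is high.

The usual practice is to tick "previous fracture" and copy the output. That box ignores which bones broke and how many, so it understates risk after spinal or repeated fractures.

1. List separate, clinically diagnosed low-trauma fractures, because their number and site determine the correction. Omit skull, neck, hand, ankle and foot fractures, which do not qualify, and symptomless vertebral findings, for which the correction is unestablished.
2. Run Canadian FRAX with femoral neck density, ticking the box for any listed fracture, because the factors assume this starting point.
3. For two or more fractures, multiply major fracture risk by 1.3 and hip risk by 1.7, since both run low. This already covers any vertebral involvement.
4. For one clinical vertebral fracture alone, multiply only major fracture risk by 1.3. Other single fractures, including hip, are adequately covered.
5. Judge the 20% major and 3% hip thresholds last, because categories can change: 18% becomes 23.4%.
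6. Record the original figures too, because the factors are only internally validated, mostly in women, and the hip factor is approximate.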